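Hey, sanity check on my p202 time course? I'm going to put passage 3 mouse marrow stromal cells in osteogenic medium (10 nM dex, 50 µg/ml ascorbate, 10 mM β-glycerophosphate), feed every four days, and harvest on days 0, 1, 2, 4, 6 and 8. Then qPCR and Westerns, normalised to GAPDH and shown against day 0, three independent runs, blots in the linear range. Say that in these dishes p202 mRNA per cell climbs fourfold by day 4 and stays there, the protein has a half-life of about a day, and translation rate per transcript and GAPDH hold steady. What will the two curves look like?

Later dishes differ from day 0 in density, culture age and time since feeding, as well as in osteogenic treatment. Confluence or growth arrest could plausibly contribute appreciably to p202 induction. That affects attribution, for which time-matched dishes in ordinary medium are needed, but it cannot alter curves derived from a stipulated fourfold rise. Normalisation errors would fail to cancel if GAPDH drifted, but it is steady here.

With constant translation per transcript, protein approaches the level set by its mRNA, closing half the remaining gap each day once the mRNA plateaus. Continued division would add dilution and shorten the lag somewhat. Provided the starting protein is near steady state and its overall loss rate stays similar, the eventual fold changes will match.

The mRNA curve will therefore rise to fourfold by day 4 and flatten, while the protein follows one to two days behind. Assuming a linear mRNA rise, transcript values on days 0, 1, 2, 4, 6 and 8 would be 1, 1.75, 2.5, 4, 4 and 4. Protein would be roughly 1, 1.2, 1.7, 3.0, 3.7 and 3.9, essentially catching up by days 6 to 8.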